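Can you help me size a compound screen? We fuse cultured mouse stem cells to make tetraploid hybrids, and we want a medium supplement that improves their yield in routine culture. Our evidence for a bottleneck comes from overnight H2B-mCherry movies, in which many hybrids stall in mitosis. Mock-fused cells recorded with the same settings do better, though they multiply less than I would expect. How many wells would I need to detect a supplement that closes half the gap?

Most people would put the filmed gap into a power calculation. But fusion may sensitize cells to imaging, which matched settings cannot cancel, so your hits might merely protect against the microscope. Your sluggish controls add to that concern. First divide hybrids and mock-fused cells from each preparation between filming and the incubator, then fix all four groups together and count cells and mitotic figures. Size the screen on half the unfilmed gap, using an endpoint readout. If that gap is convincingly near zero, drop the screen and make the imaging gentler.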